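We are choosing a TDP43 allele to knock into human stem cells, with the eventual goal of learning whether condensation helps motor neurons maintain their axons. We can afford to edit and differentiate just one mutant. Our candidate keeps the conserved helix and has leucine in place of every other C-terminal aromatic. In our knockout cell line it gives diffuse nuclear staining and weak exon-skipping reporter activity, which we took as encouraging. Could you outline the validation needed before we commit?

Reporter activity reflects every job the mutated residues perform, and TDP43's aromatics have different jobs. The two tryptophans flanking the helix support exon skipping, although condensation survives without them. Your candidate removes both, so an axonal defect could arise from mis-splicing unrelated to condensation.

Choose the narrower allele that changes only the phenylalanines in the C-terminal disordered segments to serine. With the tryptophans, tyrosine and helix retained, it prevents condensation and keeps most splicing activity.

Before editing, compare it in your existing cells with wild type, a tryptophan-only mutant, a disordered-domain deletion and an RNA-binding deletion. Image at matched nuclear concentrations, and check purified full-length protein with and without RNA. Plot each cell's skipping signal, divided by its constitutive reporter signal, against protein abundance. Then check endogenous exons at near-physiological expression.

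Support for this allele comes from one cultured cell line, so recheck condensation and splicing in your neurons. Healthy axons would argue against a need for visible condensates. Damaged axons would justify further work without proving that lost condensation was responsible.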